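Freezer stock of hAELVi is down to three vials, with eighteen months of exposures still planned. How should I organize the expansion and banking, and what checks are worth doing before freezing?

Thaw one vial and build a master bank and a working bank, leaving the other two untouched, ideally in separate nitrogen tanks.

- Recover the lowest-passage vial in a coated T25 or T75 with the supplier's recommended medium. Split about 1:3 at 80 to 90% confluence, without antibiotics so contamination shows.
- After two or three passages, freeze 10 to 15 master vials at about a million cells each.
- Expand one master vial into roughly 30 working vials, enough for a monthly thaw plus failures and repeats.
- Freeze actively growing cells in the supplier's freezing medium or one containing 10% DMSO. Cool at 1 °C per minute and transfer to vapor-phase nitrogen the next day.

Before freezing, check for mycoplasma, confirm viability above 90%, and send a sample for STR profiling, asking the supplier for a reference profile. Test-thaw each bank and grow it on inserts, because barrier formation is what you most need to preserve. Expect TEER around 1,000 Ω·cm² or higher after about two weeks, backed by low fluorescein permeability and continuous ZO-1 staining.

If the first vial recovers poorly, check the coating and medium with the supplier before opening another. Keep exposures within about ten passages of thawing, and reserve medium supplement and insert lots now, since lot changes can shift TEER mid-study.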